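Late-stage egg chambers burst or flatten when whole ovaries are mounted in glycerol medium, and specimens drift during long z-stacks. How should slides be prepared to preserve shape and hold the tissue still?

Support the coverslip on spacers so that its weight never rests on the tissue. Late egg chambers are roughly 150 to 200 µm thick, so use strips of No. 1.5 coverslip (about 170 µm) or two layers of double-sided tape for separated ovarioles. Intact ovaries need about 400 to 500 µm.

- Fix for 20 minutes in fresh 4% formaldehyde, since underfixed chambers rupture easily.
- Step through 25%, 50% and 75% glycerol for 15 minutes each, then leave in mountant overnight to limit osmotic collapse.
- Transfer with a cut pipette tip and tease the ovarioles apart. Mount early and late stages separately, because small pieces float in a gap sized for eggs.
- Use just enough medium to fill the space, wick away any excess, and seal all edges with nail polish.
- Let the sealant dry, then leave the clamped slide on the stage for 20 minutes before imaging.

If drift continues, compare the tissue with a speck on the coverslip. If both move, suspect the stage or temperature. If only the tissue moves, settle it onto a poly-L-lysine coverslip in detergent-free PBS before adding mountant, or embed it in a thin layer of 1% low-melting agarose. Hard-setting media also stop movement, but they shrink tissue in z, so avoid them for measuring shape.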